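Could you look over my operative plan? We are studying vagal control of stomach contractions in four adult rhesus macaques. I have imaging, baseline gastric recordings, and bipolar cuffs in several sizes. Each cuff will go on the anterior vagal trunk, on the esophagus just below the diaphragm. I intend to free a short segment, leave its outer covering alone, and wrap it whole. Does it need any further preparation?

No, wrap it whole. Extra dissection is needed in the rhesus neck, where the sympathetic trunk can share a covering with the vagus and end up being stimulated with it. Your site is on the abdominal esophagus, and at that level the sympathetic chains lie well behind it, against the spine. Opening the epineurium would risk fascicles for no benefit.

Mobilize the segment gently, preserve its blood supply, and choose a cuff that fits without squeezing. Then secure the lead with some slack, check impedance, and compare gastric activity during stimulation with your baseline.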